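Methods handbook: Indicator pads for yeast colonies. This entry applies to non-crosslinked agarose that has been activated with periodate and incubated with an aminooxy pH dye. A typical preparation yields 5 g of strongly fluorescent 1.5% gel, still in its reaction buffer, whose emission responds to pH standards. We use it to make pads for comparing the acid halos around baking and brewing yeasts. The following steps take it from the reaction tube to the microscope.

A fluorescence image counts attached and unattached dye alike. Periodate activates agarose only at its chain ends, so little dye attaches and a small residue can dominate a halo. Even weeks of water changes may leave a sizable share of the signal mobile. Steps 2 and 3 are the core of the cleanup, and both are required because their individual contributions are unknown.

These amounts suit 75 mg of dry polymer. Shield it from light, use solvent-resistant filters and add yeast only afterward. Do not use this procedure for crosslinked or enzyme-bearing agarose.

1. Remove the buffer by filtration, then pass through 50 mL water, 75 mL acetone and 2.5 mL DMSO to clear accessible dye.
2. Allow about 90 minutes for complete dissolution in 10 mL DMSO. This disrupts the hydrogen-bonded network and probably frees retained dye.
3. Add acetone until dense solid stops appearing. Collect it, rinse with 50 mL acetone and leave overnight in 100 mL acetone to extract what remains.
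4. Filter and rinse with 25 mL water followed by 50 mL acetone to remove residues. Air-dry for two days and keep sealed at 4 °C.
5. Make a 1.5% test gel using boiling water, and submerge it once set. Test this gel directly, because a dark filtrate cannot rule out slow release.
6. Take confocal baseline images about 100 µm above the glass, then bleach several 10 µm spots. Track each for 500 seconds, and one for 1–2 hours to expose slow movement. Include a sample washed only in water to show that recovery is detectable.
7. Compute R = (current intensity − postbleach intensity)/(baseline intensity − postbleach intensity). Its plateau estimates the mobile share and should not differ from zero. If spots refill or resist bleaching, repeat from step 2.

Test each preparation before growing colonies on it, as support for the procedure is still sparse.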